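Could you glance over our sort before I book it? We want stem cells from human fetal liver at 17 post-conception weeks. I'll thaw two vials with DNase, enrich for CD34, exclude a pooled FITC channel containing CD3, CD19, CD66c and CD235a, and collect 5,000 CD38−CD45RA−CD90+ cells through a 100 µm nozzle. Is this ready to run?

Your exclusion channel applies lineage assignments learned after birth to an earlier stage of life. A marker's reputation rests on whichever cells were surveyed, and elsewhere other populations may carry it. Neuroscientists meet this with CC1, an antibody for the cells that insulate nerve fibres, which for unknown reasons can also stain neurons just after spinal injury.

In your panel, the concern is CD66c. Any stem cell bearing it would go to waste as a granulocyte precursor, and pooling the antibodies would conceal which one was responsible. You might simply blame a poor donor.

At 17 weeks, CD66c is broadly expressed on liver CD34+ cells, as is CD33, and positives may be the majority. So run a pilot first, with each lineage antibody in a separate channel and CD49f added to your stem cell markers. Block Fc receptors and draw thresholds from fluorescence-minus-one controls on fetal cells, since the main peak may not be negative. Calculate what share of phenotypic stem cells each exclusion would remove, and leave CD66c out of the FITC pool unless its share is negligible.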